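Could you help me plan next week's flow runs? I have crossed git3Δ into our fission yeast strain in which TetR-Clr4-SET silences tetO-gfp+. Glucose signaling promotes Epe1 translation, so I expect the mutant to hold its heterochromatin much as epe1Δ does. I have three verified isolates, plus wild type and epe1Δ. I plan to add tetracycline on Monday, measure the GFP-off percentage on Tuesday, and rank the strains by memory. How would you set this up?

Measure every isolate without tetracycline first. At this reporter, git3Δ weakens silencing before release, as does low glucose, so Tuesday's percentage could reflect poor initial silencing. The evidence is limited and the cause unknown, so check how large the defect is in your isolates.

Set the off gate at the 99th percentile of GFP-negative cells. Overlay each whole distribution on silenced wild type and an unsilenced control.

Where baselines match, as they should for epe1Δ, add tetracycline and calculate retention as final off fraction divided by initial off fraction. Compare by doublings as well as hours.

If git3Δ is shifted, report an initial silencing defect and leave inheritance unresolved. Division cannot make different starting chromatin equivalent. If there is a distinct off peak, you could sort it before release, check H3K9 methylation by ChIP, and follow it with and without tetracycline. That precaution is unvalidated, and its conclusions cover only those cells.

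Test Epe1 function separately with ade6+ just outside the mating-type boundary. Expect git3Δ to increase silencing there, though spreading does not prove inheritance.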